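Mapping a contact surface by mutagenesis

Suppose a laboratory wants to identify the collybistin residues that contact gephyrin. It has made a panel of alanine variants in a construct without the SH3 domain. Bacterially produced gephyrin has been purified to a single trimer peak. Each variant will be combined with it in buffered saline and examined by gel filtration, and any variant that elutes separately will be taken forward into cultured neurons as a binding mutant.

A loss-of-binding screen requires a parent that assembles, and here even the parent will elute separately. Deleting SH3 does not suffice for isolated trimers to retain collybistin through a column. Collect gephyrin's higher oligomers, around 1.2 MDa, during purification, or supply brain lipids dissolved in dodecyl maltoside. Use both for the strongest signal, with each protein and the lipid near 17 µM. Confirm that the parent gives a void peak containing both proteins, apparently exceeding 5 MDa, which neither protein with lipid alone explains. Only then score variants, using the same gephyrin pool throughout.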